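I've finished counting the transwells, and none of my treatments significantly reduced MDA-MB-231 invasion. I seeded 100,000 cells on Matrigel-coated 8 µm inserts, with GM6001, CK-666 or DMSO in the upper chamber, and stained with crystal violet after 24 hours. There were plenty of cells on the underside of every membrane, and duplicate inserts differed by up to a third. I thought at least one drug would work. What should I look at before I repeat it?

I'd suspect the Matrigel barrier first, since thin or patchy coating lets cells through without proteases and makes duplicates disagree.

1. Compare coated and uncoated inserts. Similar counts mean a poor barrier, so coat evenly with cold tips at about 1 mg/mL, or buy precoated inserts.
2. Check your membranes for crowding, which hides inhibition. Try 25,000 to 50,000 cells for 16 hours.
3. Put drugs in both chambers to avoid dilution, typically 25 µM GM6001 or 100 µM CK-666, after 30 to 60 minutes of pretreatment.
4. Run triplicates in three independent experiments, since your duplicates could easily miss partial inhibition.

Include 1 µM cytochalasin D as a positive control. If only GM6001 still fails, try acid-extracted collagen I, where invasion depends more on MMPs. If CK-666 still fails, any serum present may be limiting inhibition, so stain for residual branched actin in your assay medium before ruling out Arp2/3.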